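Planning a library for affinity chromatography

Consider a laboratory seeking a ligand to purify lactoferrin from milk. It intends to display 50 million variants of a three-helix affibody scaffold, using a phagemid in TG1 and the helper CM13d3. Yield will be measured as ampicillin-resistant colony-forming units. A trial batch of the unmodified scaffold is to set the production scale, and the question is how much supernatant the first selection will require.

The trial batch contains no randomized clones, so it cannot establish the library's yield. With another helical scaffold, RECK CC4, CM13d3 superinfection of F-positive cells gives good parent titers while library titers fall several logs lower. Whether affibodies behave this way is not established, and a small comparison should decide the production route.

Superinfect duplicate cultures of the actual library and of its parent side by side. Titer each cleared supernatant on TG1 with ampicillin selection. Calculate average copies per clone by multiplying the library titer by the intended volume and dividing by 50 million.

If the titers are similar and coverage is ample, retain superinfection and scale from the library's value. If the library is lower by orders of magnitude, the first remedy to try is electroporating its purified plasmids into DH5alpha already carrying CM13d3. Count the transformants, grow them overnight at 32°C with ampicillin and kanamycin, and titer again. Adopt that route if the titer recovers and about 150 million transformants are attainable, enough to retain some 95% of an even library.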